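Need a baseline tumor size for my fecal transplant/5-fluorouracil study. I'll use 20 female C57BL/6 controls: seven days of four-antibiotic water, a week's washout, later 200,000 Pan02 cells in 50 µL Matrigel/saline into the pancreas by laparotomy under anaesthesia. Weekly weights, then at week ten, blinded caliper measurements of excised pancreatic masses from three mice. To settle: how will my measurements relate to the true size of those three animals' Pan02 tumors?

Pan02 cells are syngeneic to C57BL/6 mice, and Matrigel sets at body temperature, holding them at the injection site. They usually form a firm mass that can be dissected from soft pancreas and measured without skin or body wall in the way.

Could the laparotomy itself produce a lump that I mistake for tumor? It would have to persist for ten weeks and rival a mass probably around a centimetre across. Surgical swelling subsides within a few weeks, leaving little scar, and even completely unresorbed Matrigel would contribute only 50 mm³, against roughly 500 mm³ for such a tumor. Postoperative weight loss or deaths would occur mainly in the first days and would not affect these caliper readings.

My measurements should therefore closely match the true sizes of those three primary tumors, to roughly a millimetre per axis, with blinding limiting observer bias. I will trim away normal tissue, measure three perpendicular diameters without squeezing, and report each volume as length × width × height × π/6.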